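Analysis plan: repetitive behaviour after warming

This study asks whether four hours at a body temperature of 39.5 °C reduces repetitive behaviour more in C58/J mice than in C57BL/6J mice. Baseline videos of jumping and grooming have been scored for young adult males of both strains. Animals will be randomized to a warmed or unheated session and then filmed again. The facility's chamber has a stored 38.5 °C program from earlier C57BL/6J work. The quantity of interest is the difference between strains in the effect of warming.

The comparison requires equal body temperatures, which may take chamber settings about 5 °C apart. C58/J mice hold the target at roughly 33.5 °C and exceed 40 °C on the stored program. Less jumping could then simply reflect heat illness. Their lower resting temperature offers no protection.

1. Transponders will be implanted at least three days before heating.
2. Two or three C58/J pilot animals will start at 33.5 °C. Separate C57BL/6J pilots will confirm the stored program. These starting values rest on limited subcutaneous measurements in young males, so local confirmation is required.
3. Readings will be taken at five-minute intervals until stable, and no more than twenty minutes apart afterwards.
4. The setting will rise by 0.5–1 °C only after a plateau below target, and fall whenever the warmest animal approaches 40 °C. We will not extrapolate from the body-to-air difference, which may change with the setting.
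5. Subject to veterinary agreement, distress or a reading of 40.5 °C will trigger removal and cooling.
6. A setting will be adopted when every individual trace stays within 39.5 ± 0.5 °C for the session.
7. Study sessions will run near 30% humidity. All animals, including controls, will receive 0.5 ml of saline at zero, two and four hours.
8. To limit rebound hypothermia, the chamber will spend twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature. Filming will wait until baseline temperature has returned and the brief grooming burst after heating has ended.

Each behavioural score will be modelled on baseline score, strain, treatment and the strain-by-treatment interaction, allowing for shared sessions. The interaction is the primary estimate. It will be reported with its confidence interval, both chamber settings and the individual temperature traces.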